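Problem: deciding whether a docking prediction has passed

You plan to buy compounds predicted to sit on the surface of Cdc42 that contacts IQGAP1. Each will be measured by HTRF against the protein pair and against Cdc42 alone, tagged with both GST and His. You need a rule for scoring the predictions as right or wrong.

A quick tally would count every compound active in both assays as a failed prediction, although some true disruptors of this complex behave exactly that way. Add His-GST, and compare its dose responses with those of dual-tagged Cdc42, using 100 nM protein and shared antibodies and buffer. Score a His-GST decrease at similar doses as interference, and keep hits that spare it. A decrease confined to the Cdc42 control does not itself validate the docking. Mark those compounds as pending and test them for direct, selective binding to GST-free Cdc42.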